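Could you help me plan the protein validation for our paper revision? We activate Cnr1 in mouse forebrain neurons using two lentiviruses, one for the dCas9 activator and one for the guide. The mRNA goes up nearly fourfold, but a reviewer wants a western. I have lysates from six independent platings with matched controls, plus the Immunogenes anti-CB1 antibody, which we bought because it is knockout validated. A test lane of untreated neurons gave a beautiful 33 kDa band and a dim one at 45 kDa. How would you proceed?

The usual approach would be to quantify that beautiful band, or box both together, and either could persuade your reviewer that little happened. After Cnr1 activation, the 33 kDa band generally remains near control levels. It is the dim 45 kDa band that rises, by roughly two to five times. A knockout tests what disappears without the gene, which cannot tell you what accumulates when you drive it harder.

Here is what I would do.

First, record today that 45 kDa is your primary outcome. This choice matters more than anything else below.

Second, try spare activated and control lysates side by side. Support for this pattern is thin and other groups have had mixed results, so see whether it holds in your hands.

Third, run serial dilutions and find where each band's intensity is proportional to input. You may need a long exposure for the upper band and a short one for the lower, which would look constant regardless of biology if saturated.

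Fourth, blot all six platings. Normalize each band for loading, then divide by the average for that band in your controls. Keep the results separate. A combined box gives 1 + f(F − 1), where f is the responsive band's share of control signal and F is its fold change. If its share were 15%, a tripling would read as 1.3-fold.

Fifth, check that the protein moves in the same direction as your mRNA. It does not have to match the fourfold increase.

Sixth, give the reviewer independent support, using either the Cayman CB1 antibody or a test of whether an agonist suppresses synaptic transmission more strongly.

Finally, show both bands and both ratios, identified by apparent mass. Glycosylation or splicing might explain the two forms, but that is unsettled, so avoid calling the lower one immature or nonspecific.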